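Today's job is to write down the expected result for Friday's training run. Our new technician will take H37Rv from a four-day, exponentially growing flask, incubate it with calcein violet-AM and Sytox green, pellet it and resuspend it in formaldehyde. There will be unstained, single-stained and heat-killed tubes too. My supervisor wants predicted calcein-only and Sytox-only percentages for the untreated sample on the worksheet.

My first instinct is to subtract something for poor entry through the lipid-rich wall and something more for leakage during fixation, ending near 65%. Neither deduction is warranted. These bacteria load calcein well, and the staining pattern holds in formaldehyde without an extra wash. I will write 90–95% calcein-only and 0–5% Sytox-only.

That prediction needs a gating instruction beside it. The technician should get the calcein cutoff from the unstained tube, then switch to the untreated, dual-stained tube and outline the whole live cloud to set the Sytox limit. A crosshair placed on unstained cells could cut off healthy cells with a little green background. The dual-stained, heat-killed tube will locate the dead gate, and the single stains will show spillover.

If Friday's answer is near 65%, I will inspect that outline first and the flask's history second. Cultures reach that level in their second week, mainly by becoming double-positive.

My numbers trace to chemostat-derived cultures in one lab. To check that they carry over to our flasks, we will also run known mixtures of fresh and killed cells.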